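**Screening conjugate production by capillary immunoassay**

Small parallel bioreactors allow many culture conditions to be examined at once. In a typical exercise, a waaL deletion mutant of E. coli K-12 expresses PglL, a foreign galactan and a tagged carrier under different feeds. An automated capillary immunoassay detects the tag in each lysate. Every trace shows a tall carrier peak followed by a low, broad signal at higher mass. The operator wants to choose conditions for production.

Such traces arise because attached glycans of varying length slow part of the carrier. Calculate conversion as the broad signal's area divided by total carrier area, using unsaturated, baseline-corrected traces.

If conversion is low despite confirmed glycan synthesis, test the host before refining feeds. Every vessel shares K-12's remaining O-antigen genes, which can impede glycosylation even without WaaL. Delete wbbH through wbbL, keep wecA, and run both strains under matched conditions. Gains can be severalfold but are documented for few systems, so choose by conversion and purified conjugate sugar per litre together.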